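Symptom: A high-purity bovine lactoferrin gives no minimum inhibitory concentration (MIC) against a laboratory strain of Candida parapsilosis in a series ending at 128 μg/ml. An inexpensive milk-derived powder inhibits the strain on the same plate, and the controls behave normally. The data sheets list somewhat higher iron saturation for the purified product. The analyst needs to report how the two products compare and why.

A quick report would call the purified product inactive or blame its extra iron, and both could be wrong. Intact lactoferrin can stay about 16-fold weaker than fragment-rich powder even after depletion takes its saturation below the powder's.

1. Look for fragments first. Run SDS-PAGE with 2 and 100 μg per lane, since light loading hides minor bands, and verify by MALDI-TOF.
2. Keep some of each product untreated. Strip a second portion by dialysing for one day in pH 3 citrate and one in water. Give a third two irons per protein as ferric nitrilotriacetate, then dialyse.
3. Measure protein again to correct for dilution, and check iron by ICP-MS.
4. Test all six side by side, reaching 1,024 μg/ml. Do not rely on single twofold differences.

A gap between the stripped portions points to source. Shifts within one product point to iron. Even complete loss of activity on loading leaves a role for fragments open. Evidence for that role is indirect and comes from few products, so test a controlled digest of the purified protein before naming fragments as the cause.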